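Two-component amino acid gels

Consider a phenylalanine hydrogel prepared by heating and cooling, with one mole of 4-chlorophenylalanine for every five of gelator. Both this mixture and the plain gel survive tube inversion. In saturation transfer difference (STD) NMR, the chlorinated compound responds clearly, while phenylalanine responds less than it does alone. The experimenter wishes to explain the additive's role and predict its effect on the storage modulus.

A protein chemist might diagnose displacement and predict softening. Fibres, however, have no set number of sites. A larger analogue can exchange visibly while helping to build them. Gelator STD may decline because more gelator dissolves or because release slows, so it can accompany a softer, unchanged or stiffer gel.

Begin with a mass balance, using a control containing equal phenylalanine. When intensities stop changing, measure dissolved concentrations by fully relaxed proton NMR with a coaxial standard. The solid fraction is 1 − visible concentration/total concentration.

Next, ask whether the additive is rigid, using carbon-13 cross-polarisation magic angle spinning (CP/MAS) on wet gel, since drying deposits solutes. Broadened additive peaks point to incorporation. Sharp ones matching the pure compound, together with new powder diffraction reflections, mean it crystallised separately.

Only then return to STD. Irradiate the network alone, typically at 0 ppm with a 40 ppm reference, for 0.25–6 seconds. Fit (I₀ − Isat)/I₀ to STDmax[1 − exp(−kt)] and compare STDmax × k, which reduces distortion from relaxation and rebinding.

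An additive showing STD and broad CP/MAS peaks is probably incorporated. If solid gelator also increases, stiffening is plausible, though not guaranteed. Weak STD alone suggests surface contact, which may leave the modulus unchanged. With neither signal, the additive probably remains dissolved. Should dissolved gelator rise, anticipate softening and monitor gelation for impeded nucleation or growth.

Test the assignment by measuring proton T₁ during warming. An incorporated, exchanging additive follows the gelator, its protons sharing similar values until melting, whereas a free one retains solution behaviour. Strong negative nuclear Overhauser effects between the components add support.

Finally, measure the modulus, regarding changes of about 10% in it or in STD as possible noise. Evidence across gelators and ratios is thin, slower release remains an inference, and very slowly exchanging molecules escape STD altogether.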